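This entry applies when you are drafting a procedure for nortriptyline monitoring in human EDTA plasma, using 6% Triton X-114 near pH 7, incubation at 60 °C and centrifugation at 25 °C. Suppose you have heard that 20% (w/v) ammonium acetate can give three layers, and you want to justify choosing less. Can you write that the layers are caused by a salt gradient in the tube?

1. Do not assert that cause. Dense, salty liquid sinks beneath the surfactant, but invoking a gradient to explain the liquid above it is speculation.
2. State that 20–30% salt can put the extract between aqueous layers, since decanting then leaves the lower one diluting it.
3. Require a layer count whenever extra salt is essential. Suggest microsyringe removal of the bottom layer as a first attempt, judged against decanting alone.
4. Specify 10% salt and decanting for routine monitoring, because two layers form and little average recovery is sacrificed.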